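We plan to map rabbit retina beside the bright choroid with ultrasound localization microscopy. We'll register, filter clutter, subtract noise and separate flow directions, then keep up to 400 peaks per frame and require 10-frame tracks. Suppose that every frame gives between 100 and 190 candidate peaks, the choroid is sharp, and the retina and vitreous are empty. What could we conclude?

A faint layer missing under a numerical limit makes me think of selection rules that shut out their weakest true cases. Cytometrists lose many Thetis cells, a type of immune cell, by demanding a marker that one subset barely expresses. In the eye, a cap can likewise erase the retina, probably because brighter peaks use up the allowance.

But that requires frames to reach the cap. With at most 190 candidates for 400 places, nothing would be discarded, and an uncapped run would give an identical map.

Keep your setting, and report the retinal vessels as not reconstructed under these conditions. Then examine filter losses, sensitivity, perfusion and the imaging plane, starting with whether you crossed the horizontal band where rabbit retinal vessels lie.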